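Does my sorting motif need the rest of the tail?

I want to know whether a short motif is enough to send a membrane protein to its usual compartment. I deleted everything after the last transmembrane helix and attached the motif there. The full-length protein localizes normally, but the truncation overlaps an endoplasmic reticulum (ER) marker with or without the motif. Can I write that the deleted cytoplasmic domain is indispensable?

Best answer: That could credit a whole domain with the work of one residue. Lysines or arginines just beyond a helix help seat it in the membrane, and losing them can trap a protein in the ER despite a working motif. If your cut removed them, restore the first native basic residue, both with and without the motif, and compare with your two existing truncations. Rescue only with both suggests that the junction was hiding motif activity. This rests on partial rescue in one receptor, so test it, and meanwhile call sufficiency inconclusive.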